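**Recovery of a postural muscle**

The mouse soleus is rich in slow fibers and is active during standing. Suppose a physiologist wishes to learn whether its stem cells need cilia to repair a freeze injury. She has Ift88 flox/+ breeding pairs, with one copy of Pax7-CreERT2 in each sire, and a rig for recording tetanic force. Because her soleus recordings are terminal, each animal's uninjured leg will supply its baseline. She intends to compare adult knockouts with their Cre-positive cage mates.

A quick comparison with all those cage mates could understate how much the soleus depends on cilia. Two thirds of them are heterozygotes, and removing even one Ift88 allele from adult muscle stem cells can lower ciliation and weaken regeneration.

When a proportion p of the reference group has a fraction h of the knockout deficit, only (1 − ph) of the true difference remains. Taking p = 2/3 and, for illustration, h = 0.5 leaves two thirds of the effect and demands about 2.25 times as many mice per group. The first step below therefore matters most.

1. Compare Cre-positive flox/flox mice only with Cre-positive +/+ littermates, treating both with tamoxifen. Any Cre-positive heterozygotes form a separate partial-loss group.
2. Obtain the between-group difference and standard deviation from a pilot, since controls may also recover incompletely. For 80% power at 5% significance, use n ≈ 16(SD/difference)² per group.
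3. Breed about 8n pups, because each required genotype occurs in one eighth of the offspring.
4. Record force 7 and 14 days after injury and divide by each animal's baseline. Use preinjury force where repeated recording is possible. Terminal recordings require a full cohort for each day.
5. Stain isolated, uninjured fibers for PAX7 to identify stem cells, FOP to locate the ciliary base and detyrosinated tubulin to reveal the shaft. Require a shaft, because FOP remains when the cilium is gone.
6. Examine about 20 fibers from each of at least four mice per genotype. Classify cilia as absent, under 1 µm or longer, and compare percentages per mouse. Simply seeing some cilia cannot exclude partial loss.
7. If heterozygotes were kept, calculate h = (control − heterozygote)/(control − knockout).

The heterozygote deficit rests on little evidence. It is plausible in the soleus but cannot be assumed for other genes or cell types. The last step estimates its size, although a nonsignificant result from a few animals never warrants pooling.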